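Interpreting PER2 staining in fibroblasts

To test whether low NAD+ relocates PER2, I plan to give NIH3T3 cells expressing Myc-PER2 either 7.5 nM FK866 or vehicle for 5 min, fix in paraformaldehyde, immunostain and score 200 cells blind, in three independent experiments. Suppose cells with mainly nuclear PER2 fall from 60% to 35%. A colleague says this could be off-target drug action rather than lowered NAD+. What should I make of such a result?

Your stain reports where the Myc tag sits at fixation and says nothing directly about NAD+, so the link depends on what FK866 can do in five minutes. It inhibits NAMPT, cutting off resynthesis from nicotinamide, but does not destroy existing NAD+. That pool falls only as enzymes consume it, typically with a half-life of hours. Even with instant, complete inhibition and a rough half-life of one to several hours, you would lose only about 1 to 6%. At 7.5 nM, entry and target binding may slow things further. PER2 would then still have to change its modification state and redistribute in a quarter of the cells.

Your colleague's alternative deserves consideration, but FK866 is potent and fairly selective, and a large off-target effect at this concentration is not especially likely either. Ordinarily I would favour NAMPT as the explanation for its effects. Here the timing undermines the NAD+ explanation without establishing another drug target.

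The score also responds to handling and expression level. Differences in solvent, temperature, medium exchange or fixation, or in the brightness of the cells selected, could shift the categories. A properly matched vehicle should remove most of these, but they deserve checking because they can operate with NAD+ completely unchanged. With matched handling, I would expect both groups to remain near 60%.

If you do see a fall to 35%, do not attribute it to lowered NAD+. First confirm that the exposure really was five minutes and that the dishes were treated alike. Then measure NAD+ alongside localization at five minutes and at roughly 4, 8 and 24 hours, including FK866 plus nicotinamide riboside or NMN to bypass NAMPT. A shift that follows depletion and disappears when NAD+ is restored would support your hypothesis. A reproducible five-minute shift with normal NAD+ would point to some other cause.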